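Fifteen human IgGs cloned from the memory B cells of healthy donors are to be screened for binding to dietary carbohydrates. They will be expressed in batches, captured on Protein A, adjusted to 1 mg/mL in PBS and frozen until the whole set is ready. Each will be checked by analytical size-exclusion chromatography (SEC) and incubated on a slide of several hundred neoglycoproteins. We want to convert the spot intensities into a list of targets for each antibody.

A spot's fluorescence comes from all the IgG retained there, whether intact or damaged. As a rough model, signal = background + intact binding + damaged binding. We want the middle term.

Freezing and acid can create the last term, probably through aggregation or partial unfolding. Damaged IgG favors certain spots, so background subtraction leaves a pattern that resembles specificity. SEC reports the size of the bulk protein, whereas the slide can detect a small, sticky fraction. A normal trace therefore cannot show that the last term is zero.

It follows, first, that we must keep this term from forming. We minimize acid contact and use preparative SEC where feasible to remove troublesome material. We measure concentration before additives complicate the reading, and promptly profile an unfrozen sample. Then comes the decisive step, which is adding stabilizer ahead of the first freeze. For antibody volume V, adding V/4 of 1 M trehalose gives 0.2 M and leaves 0.8 mg/mL IgG. Adding V/9 of 10% bovine serum albumin (BSA) gives 1% and leaves 0.9 mg/mL. BSA matches BSA-containing binding buffers but confounds absorbance, SEC and labeling. Trehalose does not, although it could conceivably compete for glucose binders, for which we use BSA or both in parallel. Because damage accumulates with cycles, we quickly freeze 20 µL aliquots, store them at −80 °C and thaw each once in water.

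Second, we must detect any remainder on the slide. An identically handled antibody against a known protein should contribute no true glycan binding, so its signals expose artifacts. Comparing fresh and stressed portions maps the susceptible spots. These may include dinitrophenylated BSA and Kdo trisaccharide, with acid adding charged glycosaminoglycans and a galactose disaccharide on one linker.

Third, true recognition should follow structure. We credit families of related glycans and distrust charge-driven, single-linker or control-shared signals. Antibodies confined to susceptible spots are set aside, at some risk of losing real binders. Important ones are retested after preparative SEC or fresh expression, and hits are confirmed independently.

Support for this protection is narrow and short-term, so we check stored samples against their unfrozen profiles.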